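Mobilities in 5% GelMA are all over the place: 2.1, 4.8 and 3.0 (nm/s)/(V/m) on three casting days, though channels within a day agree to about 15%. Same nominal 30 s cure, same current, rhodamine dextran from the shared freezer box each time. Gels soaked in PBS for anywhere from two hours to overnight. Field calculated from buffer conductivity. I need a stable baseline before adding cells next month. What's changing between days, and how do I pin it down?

My best bet is the gel itself, through variable curing and unequal swelling. Measure lamp irradiance, fix the distance, and use one GelMA lot with fresh initiator. Hold the precursor at 37 °C and standardise the delay before curing, since cooling changes the network. Always soak for 24 hours.

Next, the shared dextrans may differ in size, charge or free dye, so check which tube you used each day. Size alone can shift apparent mobility about twofold in some gels, though it may not in yours. Spin-filter one stock and keep your own aliquots. Your calculated field also misses changes in gel conductivity and cross-section, so measure the voltage across the gel with two Ag/AgCl probes.

To separate these, split one batch between 20 and 40 s cures and two-hour and overnight soaks, then compare dextran tubes, including the smallest and largest sizes, on matched gels. Repeat the fixed protocol on three days, aiming for your within-day 15%, ideally in culture medium at 37 °C.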